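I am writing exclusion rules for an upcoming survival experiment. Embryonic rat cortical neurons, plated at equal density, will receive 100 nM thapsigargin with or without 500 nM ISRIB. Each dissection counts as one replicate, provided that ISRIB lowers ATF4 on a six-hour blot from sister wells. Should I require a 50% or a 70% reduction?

Either cutoff makes one marker the gatekeeper for drug activity. Because a pathway's outputs need not respond together in every cell type, such a gate can reject experiments in which the treatment worked. Yours might exclude most dissections and favour those rich in glia, whose ATF4 responds to ISRIB.

Under these conditions, ISRIB can partly restore neuronal translation while barely reducing neuronal ATF4. The effect is unexplained and inconsistent across labs, so check it in a pilot before fixing any rule.

Measure both nuclear ATF4 and homopropargylglycine incorporation in MAP2-positive cells, with 2 µM GSK2606414, a PERK inhibitor, as the control for ATF4 suppression. For each readout, calculate the fraction reversed as (stressor − stressor with drug)/(stressor − vehicle). If ISRIB mainly reverses the loss of translation, drop the neuronal ATF4 cutoff and qualify each run by ATF4 suppression in parallel HEK293 cells.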